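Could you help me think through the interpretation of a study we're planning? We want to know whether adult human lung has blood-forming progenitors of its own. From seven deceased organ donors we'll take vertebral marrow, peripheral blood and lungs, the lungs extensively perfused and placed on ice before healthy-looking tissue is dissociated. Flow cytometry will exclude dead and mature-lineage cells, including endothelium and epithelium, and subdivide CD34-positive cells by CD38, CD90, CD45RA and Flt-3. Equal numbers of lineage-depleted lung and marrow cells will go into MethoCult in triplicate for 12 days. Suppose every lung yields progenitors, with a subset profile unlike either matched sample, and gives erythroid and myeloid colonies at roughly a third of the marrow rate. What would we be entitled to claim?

The first alternative to consider is blood left in the lung, since perfusion never clears every capillary and blood carries some progenitors. Simple carryover, though, should reproduce the subset profile of the matched blood, and yours would not. It also struggles on quantity. CD34-positive cells are roughly ten to a hundred times rarer among blood leukocytes than in marrow, and after perfusion they would be diluted by lung cells that survive lineage depletion. Reaching a third of the marrow colony rate in every donor that way is implausible. Selective lodging of progenitors in lung capillaries remains possible, but that would still be a lung-associated pool, with its exact location unresolved.

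A second concern is that some lung fibroblasts express CD34 and CD90 and would escape your exclusion markers. They could contribute substantially to the stem-like gate, so confirm that those events are CD45-dim or CD43-positive before interpreting the subset proportions. Fibroblasts cannot make erythroid or myeloid colonies, however. In the plated sample they would dilute the progenitors, so they cannot explain away the functional result.

You would be entitled to claim that perfused adult human lung reproducibly contains functional haematopoietic progenitors with erythroid and myeloid potential, which residual circulating blood does not readily explain. With haematopoietic identity confirmed in the gates, you could also call the population phenotypically distinct from those in blood and marrow. Report the one-third figure as colonies per lineage-depleted cell plated, since it measures neither potency per progenitor nor total organ reserve. Twelve-day colonies do not establish self-renewal, long-term residence or blood production within the lung. Transplantation would address the first, and imaging of tissue sections would show whether the cells lie outside the vessels.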